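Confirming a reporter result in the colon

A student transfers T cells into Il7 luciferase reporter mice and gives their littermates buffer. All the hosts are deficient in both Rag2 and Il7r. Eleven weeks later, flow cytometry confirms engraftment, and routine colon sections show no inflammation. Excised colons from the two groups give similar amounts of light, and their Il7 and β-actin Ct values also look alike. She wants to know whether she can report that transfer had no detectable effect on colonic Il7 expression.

She can, provided the ordinary analysis bears out her impression.

Light and qPCR can disagree when Rag-deficient hosts have a working IL-7 receptor. Surplus IL-7 then enlarges the epithelium and appears to repress its own gene. Transferred T cells consume the surplus, so the epithelium shrinks and the intestine dims. Normalization largely cancels that cell loss, and relief of repression can raise colonic Il7/β-actin. Findings differ between laboratories, so anyone using such hosts should check the pattern against epithelial counts.

These hosts, however, lack Il7r. They have neither IL-7-driven overgrowth to reverse nor receptor-dependent repression to lift, and the sections show no infiltrate to dilute the epithelial RNA. The two assays can be read in the usual way.

1. Subtract background from each colon's photon flux, using the same region size and the same interval after luciferin. Divide the recipient mean by the control mean.
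2. Confirm that the qPCR negative controls are clean and that both primer pairs amplify with efficiencies near 100%.
3. Average the technical replicates, then calculate ΔCt = Ct(Il7) − Ct(β-actin) for each mouse.
4. Subtract the mean control ΔCt from the mean recipient ΔCt to obtain ΔΔCt. The fold change is 2^(−ΔΔCt).
5. Calculate confidence intervals for both assays, treating each mouse as one observation. For qPCR, work on the ΔCt scale and convert the limits afterward.
6. Report both fold changes with their intervals, so that readers can see how large an effect might have been missed.

If both estimates lie near one and their intervals include it, she should report no detectable change in colonic Il7 expression. The imaging supports the qPCR directly, and no adjustment for epithelial cell number is needed.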